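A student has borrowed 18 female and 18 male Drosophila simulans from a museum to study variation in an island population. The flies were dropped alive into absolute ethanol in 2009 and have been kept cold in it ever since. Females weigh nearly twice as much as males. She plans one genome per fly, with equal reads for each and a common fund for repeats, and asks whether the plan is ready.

**1. When would an even budget be a mistake, and is it one here?**

It can be a mistake with tiny insects that were pinned and air-dried a century or two ago. Their condition appears to count for more than their bulk. A 1 mg male can be ample, while the heavier females produce most of the poor libraries, perhaps because they decompose for longer as they dry. One would then favour males and reserve extra reads for a third to a half of females, against a tenth of males.

Her flies went straight into ethanol, which quickly halts decay in both sexes. They never dried slowly in air, so her plan stands.

**2. How should she carry it out?**

She should keep both sexes, noting that each male contributes a single X at half depth. She can size the fund as 36 times her facility's usual repeat rate, with no weighting by sex. She should extract with her normal protocol for ethanol material, measure fragment sizes and choose a read length to match. The 50 bp inserts typical of old pinned flies need not apply.

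A shallow run comes next, with reads then adjusted for insert length, mapped fraction and duplication. After full sequencing, she should flag genomes below 10× depth or 80% breadth and top up those with unread molecules. Any that remain poor can be represented by their most frequent base per site, counted as one allele.

**3. How can she confirm that the ordinary plan worked?**

She can verify sex from the ratio of X to autosomal depth, near 1 for females and 0.5 for males, and then compare the sexes on autosomal coverage. This is worth doing because laboratories report mixed results even for pinned flies. She can also inspect variants found in only one fly. An A/T excess relative to fresh material would suggest deamination and justify excluding them from analyses of rare alleles. Otherwise she proceeds normally.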